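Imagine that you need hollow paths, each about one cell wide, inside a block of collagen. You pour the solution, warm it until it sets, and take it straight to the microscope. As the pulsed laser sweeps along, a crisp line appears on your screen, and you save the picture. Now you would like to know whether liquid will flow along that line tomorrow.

What made your line was a bubble shoving fibres aside. When it collapses, fresh collagen closes behind it, so your picture promises nothing about tomorrow. Give the gel about 24 hours, kept wet, before you write. In rat-tail collagen at 4 mg/ml, you can then expect lasting channels roughly 8 µm across. Judge them after the gas has left, using confocal reflectance and flowing half-micron beads. Our evidence here is qualitative, so for another gel or a shorter delay, try several ages and keep the earliest that reliably works.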